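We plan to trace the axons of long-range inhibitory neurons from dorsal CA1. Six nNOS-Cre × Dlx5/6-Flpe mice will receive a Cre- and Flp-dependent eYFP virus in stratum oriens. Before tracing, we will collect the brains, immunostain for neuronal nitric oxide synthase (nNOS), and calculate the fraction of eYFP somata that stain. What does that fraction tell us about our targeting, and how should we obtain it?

A labeled soma scores positive when the cell expresses nNOS and the antibody reveals it in the soma. Setting background aside:

observed overlap = p × d

Here p is the fraction of labeled cells that express nNOS, and d is the chance of detecting it in the soma of such a cell. Reading overlap as targeting accuracy assumes that d is near 1.

Fixation cannot change which cells the virus labeled, so it leaves p alone. Yet in these neurons, overlap is about a third after two days in 4% paraformaldehyde (PFA), and about three quarters after less than a day in 1%. Heavy fixation lowers d enough to make a specific label look leaky. Whether concentration or duration is responsible is unsettled, and lowering both covers either case. The procedure follows from this.

1. Raise d by drop-fixing in 1% PFA for less than 24 hours. This matters most, as it roughly doubles the overlap.
2. Cut 50 µm sections and stain with rabbit anti-nNOS (Cayman 160870, 1:1000).
3. Divide nNOS-positive eYFP somata by all eYFP somata. Expect about a quarter to remain negative.
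4. Follow the dendrites of those negative cells. Some stain only there, so d is still below 1. Tally these separately, and leave cells with no signal anywhere unresolved.
5. Confirm that each signal lies inside the eYFP profile. Avoid CA1 pyramidal cells as negative controls, since they also appear to stain after light fixation.
6. Test the background that the formula set aside. The extra staining is not proven specific, so include a no-primary control and, ideally, nNOS-knockout tissue.
7. Inject mice lacking Cre or Flpe, which should show no reporter, to test for recombinase-independent leak.

Judge the targeting from the lightly fixed brains, and repeat any low count from long 4% fixation this way before rejecting the label.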